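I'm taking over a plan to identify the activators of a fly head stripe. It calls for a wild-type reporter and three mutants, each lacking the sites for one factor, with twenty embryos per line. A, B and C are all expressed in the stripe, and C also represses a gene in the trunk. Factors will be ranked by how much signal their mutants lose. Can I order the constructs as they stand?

Every construct lacks just one thing, and the ranking assumes that lost output measures what that thing supplied. But output also collapses when a removal leaves an inhibitor in charge. I remember that a shortened spectrin hardly binds its partner until a further helix is cut off, probably uncovering the site. The ability is there in the fragment all along.

Suppose my A mutant goes blank. A might only be keeping C from repressing, in which case C's own mutant could look normal or a little weak. I'd rank A as the chief activator and C as minor or irrelevant, when C's sites are what turn the stripe off.

So the order needs doubles, and no factor gets a role without them. I'll pair each apparent activator with each co-expressed factor whose mutation does little, starting with C because it represses elsewhere. Blank singles get paired too. I'll stain each double with its singles and wild type, normalizing to a co-stained reference rather than each embryo's maximum. If mutating C barely matters alone but clearly revives the A mutant, I'll record A's sites as counter-repressing.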